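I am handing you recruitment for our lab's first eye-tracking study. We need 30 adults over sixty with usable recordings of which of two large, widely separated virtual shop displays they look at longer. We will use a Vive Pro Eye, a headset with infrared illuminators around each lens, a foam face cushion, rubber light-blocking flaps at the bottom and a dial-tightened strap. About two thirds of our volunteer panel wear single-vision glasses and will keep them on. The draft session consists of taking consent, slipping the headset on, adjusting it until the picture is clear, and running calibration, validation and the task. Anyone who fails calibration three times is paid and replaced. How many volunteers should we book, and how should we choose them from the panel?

I need 30 usable recordings, so the booking number depends on why people would fail. With two thirds of the panel wearing glasses, it is tempting to recruit only the other third. But that would shrink the pool and select an unusual group of older adults, possibly including many who have had cataract surgery.

Are glasses really an optical barrier here? Single-vision lenses avoid the changing correction of progressives, and two large, widely separated displays tolerate a few degrees of error. Reflections, small pupils and drooping eyelids may cost some recordings, but they do not justify excluding most volunteers.

The physical fit bothers me more. The tracker needs its infrared lights to reach the eyes. Slipping the headset over glasses could push the frames out of position, catch them in the foam or fold the rubber flaps inward over the lower illuminators. The picture could still look clear, because the center of the lens would be unobstructed. Our adjustment step would therefore miss the fault, and three calibration attempts would simply repeat it. I am inferring this from the layout, so it is a risk, but it could make an avoidable fitting problem look like an unsuitable participant.

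Would overbooking solve it? If half the glasses wearers failed and nine in ten others passed, I would need about 48 people just to expect 30 recordings, and the sample would be skewed. If careful fitting brought overall success to around 85 percent, 40 would yield about 34. Those rates are planning guesses, although I am fairly confident that improving the fit is the cheaper remedy.

I will book 40, drawn at random from panel members over sixty regardless of glasses, and release the last slots once 30 recordings are usable. We will loosen the strap fully, bring the headset straight onto the face with the frames inside the cushion, and check that the flaps lie clear of the illuminators before tightening. After any failed calibration, the headset comes off and is refitted before the next attempt.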